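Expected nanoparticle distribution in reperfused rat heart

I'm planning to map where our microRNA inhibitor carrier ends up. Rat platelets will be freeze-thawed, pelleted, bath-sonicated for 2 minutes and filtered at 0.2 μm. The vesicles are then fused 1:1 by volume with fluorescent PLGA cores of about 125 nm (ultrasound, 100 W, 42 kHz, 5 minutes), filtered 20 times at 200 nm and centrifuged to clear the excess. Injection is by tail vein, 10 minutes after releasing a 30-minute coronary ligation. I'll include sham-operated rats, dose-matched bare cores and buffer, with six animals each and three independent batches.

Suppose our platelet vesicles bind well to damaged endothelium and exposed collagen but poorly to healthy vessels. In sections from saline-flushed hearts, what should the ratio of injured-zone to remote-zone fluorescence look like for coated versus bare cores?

The injured-to-remote ratio should be clearly higher for coated cores than for bare ones. As a rough guess, expect severalfold enrichment with the coating and a smaller enrichment, still above 1, without it. The exact values will depend on infarct severity and when you collect the hearts.

Thirty minutes of ischaemia followed by reperfusion leaves activated, leaky microvessels and some exposed matrix. Particles injected 10 minutes after release reach this territory once flow has returned. Some bare cores will leak out and be retained despite flushing, which is why their ratio should exceed 1. Coated cores have the same access, but can also attach through platelet receptors such as GPIb, which binds von Willebrand factor, and GPVI, which binds collagen. Healthy remote vessels offer little to bind, so the saline flush should leave a low signal there.

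Could the coating process destroy that adhesion? It would have to remove or inactivate most of the receptors, and that is unlikely here. Your vesicles already bind after freeze-thawing, sonication and filtration, and coating adds only a few more minutes of sonication and further filter passes. These treatments mainly break and reseal the bilayer, with its anchored proteins remaining in it. A 125 nm core with a membrane should measure roughly 140 to 150 nm, small enough to pass through 200 nm pores. Each particle also carries many receptors, so modest losses would weaken binding somewhat without removing the advantage over bare PLGA.

In sections, expect coated particles along damaged microvessels and in nearby interstitium, especially in well-reperfused parts of the infarct and its border. Sham hearts should give ratios near 1 for both formulations, apart from any signal at the suture track. Subtract each zone's autofluorescence using the buffer animals, and calculate one ratio per rat for the comparison.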